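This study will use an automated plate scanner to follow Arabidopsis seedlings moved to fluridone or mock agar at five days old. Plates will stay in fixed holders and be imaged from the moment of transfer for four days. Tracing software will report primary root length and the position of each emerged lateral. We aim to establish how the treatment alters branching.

Each tip's coordinates in the first scan will serve as a boundary. In the final scan, we will extract lateral counts and primary root lengths separately on its shootward and rootward sides, comparing each with the corresponding mock region.

This split is needed because fluridone can raise emerged lateral numbers on pre-existing root while lowering them on subsequent growth. Whole-root output can mask both changes, and analysing new growth alone omits the rise.

Rootward counts will be interpreted alongside length. We will accept a shootward count above mock as an increase that root shortening cannot explain.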